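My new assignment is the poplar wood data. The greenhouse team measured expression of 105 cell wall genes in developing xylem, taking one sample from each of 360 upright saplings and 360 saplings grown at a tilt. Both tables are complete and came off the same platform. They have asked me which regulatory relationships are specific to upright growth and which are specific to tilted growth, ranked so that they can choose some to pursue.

My default is to bootstrap each condition and subtract edge frequencies. Is there any reason to depart from it? There would be if one table had many more rows. Weak shared edges would then surface mostly in the bigger table, and I'd keep it whole when seeking its own edges but subsample it when seeking the smaller table's. Here the counts are 360 and 360. Sample size favors neither side, and there is nothing to cut down, so the default stands.

I'll begin by simulating pairs of networks with 105 variables and 360 observations each, choosing densities, effect sizes and distributions that seem reasonable for xylem expression. Knowing the true differences there lets me compare PC with FGES on AUROC and precision-recall area. I'll score adjacencies and oriented edges separately, since finding a connection doesn't guarantee getting its arrow right. I'll keep the better algorithm and note the cutoff at which F1 peaks.

Next I'll sample 360 upright saplings with replacement, fit a graph, and repeat a few hundred times. The tilted saplings get the same treatment, with the same settings and number of repeats. This is worth the computing time because a borderline edge can enter or leave a single fitted graph by chance.

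Then, for every edge, I'll calculate U, the fraction of upright graphs that include it, and T, the fraction of tilted graphs that do. Upright-specific candidates are sorted by U − T, and tilt-specific candidates by T − U. One pair of bootstrap runs answers both questions.

Last, I'll apply the cutoff and give the team both rankings with U and T beside each entry. I'll explain that a high score marks a promising lead and is no significance test, and that regulators missing from our panel could account for some apparent links.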